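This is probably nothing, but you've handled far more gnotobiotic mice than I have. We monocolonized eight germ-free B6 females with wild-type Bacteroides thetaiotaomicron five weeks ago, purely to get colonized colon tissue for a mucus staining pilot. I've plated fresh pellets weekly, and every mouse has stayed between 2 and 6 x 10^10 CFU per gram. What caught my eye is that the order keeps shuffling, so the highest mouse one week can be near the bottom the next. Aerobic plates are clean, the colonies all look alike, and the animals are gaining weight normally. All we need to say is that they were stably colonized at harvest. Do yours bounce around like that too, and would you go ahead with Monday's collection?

Yes, go ahead on Monday. A threefold range around 10^10 CFU per gram is ordinary for B. thetaiotaomicron in monocolonized mice. Pellet water content, time of day, weighing and dilution error can easily produce that much variation, and shuffling ranks are what you'd expect when all eight animals sit at about the same level. You can report that they were stably colonized at 2 to 6 x 10^10 CFU per gram of feces over five weeks.

For the collection, I'd do the following:

1. Plate a final weighed pellet from each mouse, with your usual aerobic check, so the claim covers harvest day. Freeze a spare in case anyone asks for 16S confirmation.
2. Take the same region of colon from each animal, choosing a segment that contains a pellet. Don't flush or open it, since the contents help preserve the mucus layer.
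3. Put it straight into fresh methacarn (60% methanol, 30% chloroform and 10% glacial acetic acid) for anywhere from a few hours to overnight. Aqueous formalin preserves the mucus poorly.
4. Wash in dry methanol and then absolute ethanol before clearing and embedding.

If a histology core is processing the tissue, ask them beforehand to skip the water-containing steps at the start of their routine program.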